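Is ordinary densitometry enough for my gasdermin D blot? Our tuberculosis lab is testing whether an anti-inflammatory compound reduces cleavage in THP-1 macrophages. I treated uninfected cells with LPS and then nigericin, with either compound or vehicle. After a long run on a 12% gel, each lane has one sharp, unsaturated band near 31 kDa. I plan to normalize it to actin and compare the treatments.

Yes, go ahead. Extra care is needed when THP-1 cells are infected with mycobacteria, because two fragments can then appear near 30 kDa, and neither size nor antibody agreement tells you which is the pore-forming one. That is settled by alignment with an LPS plus nigericin sample.

Your cells are uninfected and received that very stimulus, so your single resolved band is already the reference fragment. Subtract background, divide by actin, and divide the compound value by the vehicle value for each independent experiment. Report the result as relative cleavage.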